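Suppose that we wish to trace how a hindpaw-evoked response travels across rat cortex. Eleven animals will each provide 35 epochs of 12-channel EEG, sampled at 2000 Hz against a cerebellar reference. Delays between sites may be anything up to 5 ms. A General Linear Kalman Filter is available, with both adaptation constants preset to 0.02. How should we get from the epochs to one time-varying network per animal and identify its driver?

Begin with the number of quantities that must be followed through time. When it is large, making an estimator more responsive also lets it mistake more noise for real relationships. Averaging separate estimates works in the other direction, because their accidental features differ while the real ones recur.

Covering 5 ms at 2000 Hz takes ten lags, which for 12 channels means 1440 coefficients. It is tempting to feed all 35 epochs into one model, but that makes this filter more responsive. Invented connections could then give other sites as much outflow as the hindpaw area, and we would overlook the source. Downsampling would shrink the model, at the risk of erasing brief interactions that we cannot yet rule out.

Since a joint fit at these settings can match the signals closely and still miss the driver, we fit the epochs one at a time. Use order ten and start with the preset constants. For each epoch, convert the coefficients to squared partial directed coherence, and then average over epochs and the chosen frequency band. Sum each site's outflow, and check that the same site leads at neighbouring orders and with constants up to 0.05. Report the driver from these averaged single-trial networks, noting that their peaks will tend to trail the physiological events.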